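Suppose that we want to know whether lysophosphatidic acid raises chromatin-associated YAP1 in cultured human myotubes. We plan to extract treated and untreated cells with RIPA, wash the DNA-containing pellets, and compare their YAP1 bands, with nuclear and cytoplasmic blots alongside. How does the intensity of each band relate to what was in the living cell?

A band reflects the starting amount multiplied by the fraction surviving preparation. RIPA washes YAP1 from these cells' pellets, so that fraction is small, and a faint band says little. Retention must therefore be secured before lysis: crosslink intact cells with 1 mM dithiobis(succinimidyl propionate), or DSP, for 30 minutes, quench with Tris, extract, and cleave with DTT.

Ordinary fractionation generally preserves nuclear YAP1, though labs' results vary, so verify it by immunofluorescence and try DSP if visibly nuclear YAP1 blots as soluble. Fractionate normally for location, and crosslink for washed pellets.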